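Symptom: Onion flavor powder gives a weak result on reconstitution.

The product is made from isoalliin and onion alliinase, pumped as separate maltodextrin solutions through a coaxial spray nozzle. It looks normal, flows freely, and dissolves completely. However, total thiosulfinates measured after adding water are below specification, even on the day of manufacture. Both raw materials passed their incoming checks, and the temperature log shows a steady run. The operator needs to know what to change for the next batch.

Likely cause: The ingredients reacted during drying. Heat damage is the natural suspect, but it is usually the smaller risk under mild conditions in maltodextrin. Enzyme fed centrally sits in the last part of the droplet to dry, where the small precursor can probably reach it and be used up.

Correction: Trace the tubing. Connect isoalliin to the inner channel and alliinase to the outer, so that the enzyme starts in the layer that hardens first. Hold the outlet at 50 °C or below, and seal the powder promptly.

Confirmation: Spike a dissolved sample of the weak batch with fresh alliinase. Restored yield indicates too little working enzyme. An unchanged yield indicates lost precursor. If precursor is missing although the tubing was correct, look for exposure to humidity, which also starts the reaction.

Limits: This advice rests on garlic alliinase with alliin, where reversed feeds forfeit roughly a fifth of the yield or more. Verify it for onion by drying one lot in each configuration with all other settings fixed.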